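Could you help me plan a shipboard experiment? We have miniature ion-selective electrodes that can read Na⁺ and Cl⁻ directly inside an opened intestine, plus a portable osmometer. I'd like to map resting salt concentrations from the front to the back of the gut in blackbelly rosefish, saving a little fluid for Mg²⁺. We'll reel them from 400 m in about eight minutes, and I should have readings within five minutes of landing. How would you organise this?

The usual approach is to measure as fast as possible after landing, but even an instant reading comes after the ascent. By then, anterior Na⁺ in these fish is more than triple the recovered value and osmolality is roughly half again as high. Cl⁻ is also higher, and Mg²⁺ is lower. Your electrodes will be sitting in that same fluid.

Your map is particularly exposed. Na⁺ and Cl⁻ decline along the gut on deck, whereas recovered fish have no detectable gradient. Seawater entering during capture is the favoured explanation for the salty fluid, without being a settled one. Normal absorption could produce the decline too, so the slope demonstrates neither process.

1. Make your resting maps from fish recovered at 6°C, and keep shipboard maps for comparison. This is the most important change, although nobody can yet say that recovered fish match those feeding at depth.
2. Book weeks of chilled tank space, with fresh seawater daily. Map a few fish at successive times until the profiles hold steady. Gut and plasma osmolality should meet at around 330 mOsm.
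3. Split recovered fish, fasted for the same period, into two groups with a non-absorbed tracer in the water. Leave one resting. Tow the other for eight minutes with the warming of your ascent, and sample immediately.
4. If the tow lets seawater in, try picking out deck fish with anterior osmolality well above plasma. Estimate their seawater share as (deck Na⁺ − recovered Na⁺) divided by (seawater Na⁺ − recovered Na⁺). That screen is untested and the arithmetic presumes simple mixing, so trust them only if they track the tracer.

Should towing make no difference, feeding, pressure and decompression are all still possible, and you should publish both maps without claiming either as the wild baseline. Should it bring more tracer, more Na⁺ and less Mg²⁺, take the recovered map as your baseline and describe the shipboard one as affected by capture.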